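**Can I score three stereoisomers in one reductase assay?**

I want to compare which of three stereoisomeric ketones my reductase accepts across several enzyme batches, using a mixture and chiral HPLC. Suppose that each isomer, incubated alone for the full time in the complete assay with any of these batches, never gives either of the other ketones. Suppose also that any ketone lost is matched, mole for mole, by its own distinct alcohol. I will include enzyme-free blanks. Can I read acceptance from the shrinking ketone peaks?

Yes, you can. Depletion becomes misleading when the members of a mixture can turn into one another during the assay. In an epimerase-generated sugar-nucleotide mixture, for example, a reductase can consume one epimer while the others decline too, even after ultrafiltration. One substrate then looks like several, and assignments have to come from products.

Your conditions rule that out. None of the ketones gives either of the others in the complete assay, which includes the actual reductase preparations and the whole incubation time. Each loss is also matched by a separate product in the same amount. A shrinking peak therefore means that this particular ketone is being reduced.

For each isomer, calculate the fraction remaining as its final peak area divided by its initial area, using an internal standard if injection volumes vary. Compare that fraction with the enzyme-free blank, and use replicates to distinguish a real decrease from ordinary scatter. Go ahead with the mixed assay, and score an isomer as accepted whenever its loss clearly exceeds the blank's.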